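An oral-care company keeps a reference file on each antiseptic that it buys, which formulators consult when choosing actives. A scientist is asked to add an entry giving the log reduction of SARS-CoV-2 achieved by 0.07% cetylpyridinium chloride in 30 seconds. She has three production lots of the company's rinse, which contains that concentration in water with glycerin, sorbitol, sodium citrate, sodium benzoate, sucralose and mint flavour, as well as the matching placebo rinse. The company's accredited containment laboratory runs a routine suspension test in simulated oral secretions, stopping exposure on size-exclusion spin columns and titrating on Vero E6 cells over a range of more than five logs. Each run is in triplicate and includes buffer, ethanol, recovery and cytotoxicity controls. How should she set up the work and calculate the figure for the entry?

Formulators will read this entry as a property of cetylpyridinium chloride (CPC) and carry it into other recipes. Testing the three lots and subtracting the placebo would serve that purpose only if the rinse left the antiseptic's availability unchanged.

That is doubtful. At 0.07%, CPC is about 2 mM, enough to form micelles, and it is the only surfactant listed, so some is probably occupied in solubilising the mint oil. Benzoate and citrate can associate with the cation and encourage further micelle formation, leaving less free to attack the viral envelope. Glycerin and the sweeteners should matter less. The net effect is uncertain, since flavour compounds might also help disrupt the envelope, but a placebo containing no CPC cannot reveal either interaction. Three lots could agree closely on a figure peculiar to this recipe.

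Binding to proteins in the simulated secretions is an intended part of the challenge, and virus lost on the column is covered by the recovery control. Micelles, however, might pass through with the virus and prolong exposure. A clean cytotoxicity control would make substantial carryover unlikely, though only virus added to the eluate tests this directly.

The test article should therefore be the purchased CPC, made up at 0.07% in water and run in triplicate for 30 seconds with the usual controls, including virus spiked into its column eluate if the recovery control does not already do that. The figure is the mean log10 titre of the column-processed buffer control minus the mean log10 titre after CPC, with a confidence interval. If no virus is detected, it becomes an "at least" value, using the detection limit that cytotoxicity allows. The entry should give the solvent, soil load, temperature and concentration after mixing. The production lots and placebo are not needed for it.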